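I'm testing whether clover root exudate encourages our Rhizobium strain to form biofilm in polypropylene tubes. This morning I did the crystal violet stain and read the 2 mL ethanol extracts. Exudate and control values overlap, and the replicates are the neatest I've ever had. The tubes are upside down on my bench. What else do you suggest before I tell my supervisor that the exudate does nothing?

Your effect could still be stuck to the plastic. Ethanol may leave more stain in exudate-grown biofilm, and neat replicates cannot expose dye that never entered the cuvette. Refill those same tubes, controls included, with 2 mL of 10% (v/v) acetic acid, wetting all the stained area. After one hour, read at 570 nm, zeroing on the acid. Show your supervisor the group comparison for each extract. A higher acid reading describes leftover dye only, so convert both extracts to masses with standards in their own solvents and add them before judging overall staining.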